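Does a negative cell always belong in the negative category? Some blood analysers recognise neutrophils by an enzyme that they contain. Isolation makes these white cells release it, so some stain faintly and are recorded as another cell type, the monocyte.

Likewise, a fluorescent reporter that reliably marks macrophages in healthy zebrafish retina misses many apparent macrophages after injury, possibly through delayed or reduced expression. In each case, the cells are present, but disturbance has made their identifier unreliable.

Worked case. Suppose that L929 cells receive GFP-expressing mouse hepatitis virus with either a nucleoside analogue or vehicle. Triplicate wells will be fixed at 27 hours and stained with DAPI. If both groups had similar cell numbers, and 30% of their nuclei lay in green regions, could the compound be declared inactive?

This score needs injured cells to retain their identifier, and any that lose it will be misfiled. GFP, like the neutrophil enzyme, disappears from cells that remain in the sample: dying syncytia can stay attached after going dark. Vehicle wells might thus be 60% infected, with half of that invisible, and treated wells 30% infected. Equal scores would conceal 50% inhibition.

No verdict is possible until syncytia have been identified independently of GFP. Detect them as clusters of DAPI-stained nuclei, with cutoffs that capture hand-marked examples but almost nothing in equally dense uninfected wells. Compare syncytia, GFP area and cell number together, and repeat with fixation at or just before the GFP peak.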